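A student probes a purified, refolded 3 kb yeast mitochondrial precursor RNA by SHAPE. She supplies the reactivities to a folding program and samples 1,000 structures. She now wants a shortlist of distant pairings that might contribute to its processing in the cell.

**Why might her sample omit a functional pairing?**

Every structure carries restraints from the dominant protein-free conformation. Pairings open in that state are penalized, even after slight parameter adjustments.

**What should she add?**

She should fold without SHAPE too, then shortlist the most probable shared helices and those unique to each run.

**Should she drop a helix found only without SHAPE if one strand occupies a reactive loop?**

No, because that loop could pair transiently or with protein help. How often such candidates are false is unknown, so she should test it by compensatory mutation.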